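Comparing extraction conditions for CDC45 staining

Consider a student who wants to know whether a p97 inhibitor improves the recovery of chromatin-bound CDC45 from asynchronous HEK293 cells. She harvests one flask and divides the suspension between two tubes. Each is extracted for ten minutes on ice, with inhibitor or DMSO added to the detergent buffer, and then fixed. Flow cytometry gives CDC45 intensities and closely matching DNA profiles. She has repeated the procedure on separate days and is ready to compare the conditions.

Matching DNA profiles can mislead when living cells spend hours in a broadly acting inhibitor. Under p97 inhibition, all phases appear to slow together, preserving their proportions while stalled forks retain CDC45. Such experiments call for labelling with EdU before treatment and following the labelled cells' DNA content.

Here, however, the cells first meet the inhibitor during cold extraction. Both samples grew in the same flask until harvest, so the drug had no opportunity to alter their passage through the cycle. The ordinary comparison is appropriate, and a chase would add nothing.

The student should gate single cells, apply the same DNA gates to both tubes, and subtract background measured with a staining control. She should then calculate the ratio of median S-phase CDC45 intensity in inhibitor to that in DMSO for each day. These paired ratios are summarised with a confidence interval, treating days as replicates. The matching profiles provide a suitable check that similar populations were recovered. A ratio consistently above one indicates better recovery of CDC45 signal.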